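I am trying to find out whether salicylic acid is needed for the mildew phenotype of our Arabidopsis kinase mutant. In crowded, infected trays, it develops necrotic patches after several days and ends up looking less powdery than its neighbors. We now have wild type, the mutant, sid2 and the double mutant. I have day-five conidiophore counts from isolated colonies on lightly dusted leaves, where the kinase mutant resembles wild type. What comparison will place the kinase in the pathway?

You cannot test whether sid2 suppresses resistance until your assay detects that resistance. With few spores, necrosis may start after day five, so your colonies may never have encountered the response.

Inoculate all four genotypes together at three weeks old with roughly 100 conidia/mm², verified on agar-coated coverslips. Harvest on day seven, or about three days after the single mutant develops lesions in a pilot. The best settings may differ between mutants.

Photograph and trypan-blue stain leaves from at least ten plants per genotype. Count mature conidiophores in five random 0.16 mm² fields per leaf, keeping necrotic and empty fields. Colonies will overlap, so calculate conidiophores/mm² as total count ÷ 0.8. Include uninoculated controls, retain a set at 1 conidium/mm² for early growth, and repeat independently.

Using plants as replicates, compare the mutant's effect against wild type with the double mutant's effect against sid2. If reduced sporulation disappears in the sid2 background, the resistance requires SID2-dependent salicylic acid. Losing the lesions too would not establish that they cause it.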